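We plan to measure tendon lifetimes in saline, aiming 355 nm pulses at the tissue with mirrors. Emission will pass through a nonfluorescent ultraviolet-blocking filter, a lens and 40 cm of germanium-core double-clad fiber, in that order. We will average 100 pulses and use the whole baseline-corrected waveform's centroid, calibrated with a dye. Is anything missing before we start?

A potentially fluorescent component in the light path is worth tracing, since its contribution would be read as the sample's. In mouse brain imaging, even blood's changing absorption can be read as neural activity.

When this kind of fiber delivers 355 nm light through its cladding, it emits an early burst, mostly from the launch end, that biases lifetimes downward. People then use about 1.6 m, so that tissue light returns late enough for a time gate.

That burst requires ultraviolet light inside the fiber. Yours reaches the tendon by mirrors, and the filter stops the scatter before the fiber entrance. The core is never excited, so keep the short fiber and analyse the whole waveform as planned.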